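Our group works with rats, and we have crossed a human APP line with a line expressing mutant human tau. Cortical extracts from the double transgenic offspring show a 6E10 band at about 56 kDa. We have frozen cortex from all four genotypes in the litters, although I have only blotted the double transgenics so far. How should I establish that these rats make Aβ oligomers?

The natural first comparison is with wild-type littermates, but they lack both transgenes and cannot show which one produces the band. Run all four genotypes, above all the tau-only rats. Mice expressing mutant human tau alone can give a 6E10 band near 55 kDa, possibly through cross-reaction, although evidence is thin and does not cover rats. Confirm that your control contains at least as much human tau as the double transgenics. If it shows the band, withhold the oligomer label and compare tau immunodepletion with mock depletion to investigate its source.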